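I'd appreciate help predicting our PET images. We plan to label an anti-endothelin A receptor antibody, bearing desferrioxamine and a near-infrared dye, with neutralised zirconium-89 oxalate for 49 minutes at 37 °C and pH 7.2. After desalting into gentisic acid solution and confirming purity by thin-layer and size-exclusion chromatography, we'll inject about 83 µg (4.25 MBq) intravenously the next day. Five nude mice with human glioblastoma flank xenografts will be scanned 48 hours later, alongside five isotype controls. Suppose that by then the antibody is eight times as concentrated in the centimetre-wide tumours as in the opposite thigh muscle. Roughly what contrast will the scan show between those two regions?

The scanner measures zirconium, so the question is how faithfully an eightfold antibody ratio survives as a ratio of image counts. Labelling at pH 7.2 and 37 °C suits desferrioxamine, desalting removes oxalate and unbound metal, and gentisic acid limits overnight radiolysis. Damage to the dye would not itself alter the PET signal. The injected activity should therefore be almost entirely on antibody. With a 78-hour half-life, about 2.8 MBq remains at 48 hours before excretion, which is ample, and decay affects both regions equally.

In circulation, some zirconium can escape desferrioxamine. To halve the contrast, it would have to add as much activity to muscle as the antibody itself contributes. Release over two days is usually modest, however, and the freed metal goes mainly to bone. It would matter chiefly if the thigh region included the femur or knee, which careful placement avoids.

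In the tumour, internalised antibody is degraded while its zirconium stays trapped. This can push the activity ratio somewhat above the ratio of intact antibody, although the label still records antibody that was delivered there. Metabolites left in the liver and spleen lie outside both regions.

Finally, positron travel and scanner resolution spread some tumour counts beyond its edge. With a small-animal scanner resolving roughly 1.5 to 2 mm, a centimetre-wide tumour should retain roughly 70 to 90% of its true mean signal, and more at its centre. Muscle, surrounded by similar tissue, changes little.

The scan should thus show contrast close to the true ratio, roughly 6:1 to 8:1, with whole-tumour averages towards the lower end. The tumours should stand out clearly against a muscle region drawn away from bone, and the isotype group will show how much of that contrast is passive accumulation.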